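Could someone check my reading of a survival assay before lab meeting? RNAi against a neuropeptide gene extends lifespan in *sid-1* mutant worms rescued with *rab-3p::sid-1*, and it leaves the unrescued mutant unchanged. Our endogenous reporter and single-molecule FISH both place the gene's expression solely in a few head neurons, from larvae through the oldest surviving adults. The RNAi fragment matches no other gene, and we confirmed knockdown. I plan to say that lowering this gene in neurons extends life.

**Best answer:** Go ahead and say that. The usual reason for caution with this strain is that *rab-3* transgenes can become active in the intestine from roughly the fifth day of adulthood. For a gene that is also expressed there, a survival change could then come from neurons, intestine or both. Your transcript, however, stays confined to neurons throughout life. Even if the old gut takes up the RNA, it contains no target to silence. Run your normal survival analysis and present the effect as neuronal.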